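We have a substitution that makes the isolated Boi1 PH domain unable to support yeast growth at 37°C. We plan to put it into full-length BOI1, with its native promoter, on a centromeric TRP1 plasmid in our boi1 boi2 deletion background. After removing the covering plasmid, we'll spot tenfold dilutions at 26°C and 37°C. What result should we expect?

You are carrying a test condition over to a new construct, and that condition has effects of its own on the cell. Where a stress both injures and induces compensation, the outcome depends on the balance. A somewhat sturdier version of a protein may be rescued at a dose where a frailer one is not.

At 37°C, yeast raise their PI(4,5)P2, which is suspected of supporting weakened Boi1 PH domains. Your full-length mutant may therefore grow on both plates, and you might wrongly conclude that the rest of the protein abolishes its heat sensitivity.

I can't promise that for your particular change, but a substitution can prevent growth at both 35°C and 37°C in the isolated domain while allowing it at 37°C in the whole protein. Full-length mutants that grow at 37°C can still fail at 35°C. Add plates at 35°C and, if practical, 33°C, spot both constructs beside their parents, check the shelf temperatures, and score after two days. Stay with the centromeric plasmid, since integration has not delivered these alleles. If you see growth, failure and then growth again as the temperature rises, keep the allele and do your later selections at 35°C.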